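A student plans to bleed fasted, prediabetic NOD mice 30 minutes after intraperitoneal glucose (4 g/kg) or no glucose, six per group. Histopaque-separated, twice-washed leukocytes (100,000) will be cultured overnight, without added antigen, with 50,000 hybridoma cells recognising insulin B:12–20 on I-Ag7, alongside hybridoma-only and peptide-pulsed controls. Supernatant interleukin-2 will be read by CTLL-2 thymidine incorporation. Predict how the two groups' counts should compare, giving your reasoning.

Your assay depends on the leukocytes arriving already loaded with antigen. Beta cells contain insulin B-chain fragments as well as intact hormone, and glucose-stimulated secretion releases both. Fragments containing B:12–20 can bind I-Ag7 directly on blood cells, notably B cells, whereas processing of intact insulin yields this weakly bound register poorly. Prediabetic mice still have functioning beta cells, so 30 minutes is a sensible sampling time. Washing will lose some bound peptide, which should shrink the difference without reversing it.

Could the leukocytes stimulate the hybridoma nonspecifically, or supply interleukin-2 themselves? Hybridoma-only wells would miss that. However, both groups contribute equal numbers of identically prepared cells, and unstimulated leukocytes make little interleukin-2. To fake a difference, this background would have to rise within 30 minutes of glucose and survive washing, which is unlikely. The washes also remove the differing plasma glucose and insulin.

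Cell composition might cancel less neatly, because a hypertonic injection is stressful and can redistribute leukocytes. But it would have to enrich presenting cells substantially to explain a clear rise, and a modest shift is more likely, particularly after the gradient removes most granulocytes.

I would expect higher counts from the glucose-injected group, reflecting more insulin peptide on circulating I-Ag7. Fasted controls should lie at or somewhat above hybridoma-only background, and both groups well below the peptide-pulsed wells. An I-Ag7-blocking antibody would confirm the restriction, but the comparison is reasonable as planned.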